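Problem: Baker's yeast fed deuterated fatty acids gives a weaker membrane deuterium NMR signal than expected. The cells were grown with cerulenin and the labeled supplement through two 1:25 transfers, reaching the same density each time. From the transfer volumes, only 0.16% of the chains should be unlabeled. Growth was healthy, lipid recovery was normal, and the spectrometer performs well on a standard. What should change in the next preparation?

The 0.16% came from transfer volumes, and nobody measured the chains. That figure counts inherited molecules and assumes that cerulenin stops synthesis instantly and completely. Any chains the yeast still makes add unlabeled material.

Titrate your cerulenin batch to a dose that stops growth unless fatty acids are supplied, and add it fresh at each transfer. Alongside every passage, inoculate a flask with inhibitor but no supplement. Growth there means the block has failed, although a clear flask cannot exclude slow synthesis.

Most importantly, run GC/MS on fatty acid methyl esters from every passage. Harvest only when unlabeled native chains fall below your tolerance, and measure the harvest too. If they level off, recheck the inhibitor.

Allow extra time. In Bacillus subtilis, clearance and adaptation can take five to eight 1:20 passages where arithmetic suggests two. That range has narrow support and may not transfer to yeast, so let your chromatograms decide. If the existing sample cannot be analyzed, report two passages and an unknown native content.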